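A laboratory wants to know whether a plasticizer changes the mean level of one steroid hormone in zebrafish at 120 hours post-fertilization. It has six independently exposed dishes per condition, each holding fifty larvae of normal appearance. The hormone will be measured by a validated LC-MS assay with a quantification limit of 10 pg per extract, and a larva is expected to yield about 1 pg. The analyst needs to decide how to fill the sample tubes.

Pool enough larvae to bring the hormone comfortably above the quantification limit. The number follows from how the signal arises.

If each animal yields an amount a, then n animals yield n × a. To exceed a limit L by a safety factor k, we need n ≥ k × L / a. Choosing a threefold margin gives 3 × 10 / 1, or thirty larvae. Dividing the measured amount by thirty returns the mean per animal, which is the quantity requested.

Pooling becomes a mistake when one larva already supplies enough signal, as it can in untargeted profiling on a sensitive Q-TOF. Extra animals may then add no usable features while blending distinct phenotypes, although laboratories' experience of this varies and it needs a local check. Here, one larva supplies only a tenth of the quantifiable amount, so individual extracts would give no usable numbers.

Go ahead with one pool of thirty from each dish, giving six replicates per condition. Confirm with a spare pool that the signal clears the limit, since additional tissue can suppress ionization.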